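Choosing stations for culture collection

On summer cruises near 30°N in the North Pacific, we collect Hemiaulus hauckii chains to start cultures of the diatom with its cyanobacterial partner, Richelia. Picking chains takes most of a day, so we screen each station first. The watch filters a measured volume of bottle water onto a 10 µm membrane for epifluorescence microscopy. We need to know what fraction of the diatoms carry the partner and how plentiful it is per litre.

In these blooms Richelia can fluoresce only red, like the host's chloroplasts, and optical interference from the membrane hides it. Screening for orange trichomes could reject a station where nearly every host is occupied.

1. Use the membrane to count H. hauckii per litre, because its sample volume is known.
2. Mount living chains from a gentle net tow in seawater on glass, which removes the membrane's interference.
3. Count cells from many chains, then crush them slightly under the coverslip and tease their contents apart. This step matters most, because only some intact cells reveal their symbionts.
4. With optics that pass red emission, accept any trichome with a terminal heterocyst, since shape identifies it in either colour. Note colour and heterocyst number.
5. Score negatives only after dispersal, and list unreadable cells separately so that they do not pass for empty ones.
6. Divide positives by cells scored for prevalence. Multiply this by hosts per litre and mean heterocysts per positive host for heterocysts per litre.

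Repeat at each station, because the evidence is regional and populations may differ.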